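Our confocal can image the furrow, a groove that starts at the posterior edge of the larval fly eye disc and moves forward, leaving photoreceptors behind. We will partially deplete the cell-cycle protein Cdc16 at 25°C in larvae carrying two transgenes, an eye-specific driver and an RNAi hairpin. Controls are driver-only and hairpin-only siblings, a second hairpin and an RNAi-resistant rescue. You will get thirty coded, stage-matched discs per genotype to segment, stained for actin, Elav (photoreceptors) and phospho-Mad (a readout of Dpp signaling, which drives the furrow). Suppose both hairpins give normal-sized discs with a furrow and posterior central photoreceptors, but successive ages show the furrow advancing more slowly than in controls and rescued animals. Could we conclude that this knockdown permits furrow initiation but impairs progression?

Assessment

Cdc16 belongs to the anaphase-promoting complex, so depleting it could stall divisions and leave too little tissue for a furrow to cross. That would make a growth failure resemble a movement defect. In the outcome you describe, though, the discs are normal in size. Subtler cell-cycle disturbances might still slow the furrow, but they would explain impaired progression without contradicting it.

The driver does more than express the hairpin, because it also sets when and where depletion occurs. Enough Cdc16 might remain at initiation and become limiting only later. That would matter if you claimed that initiation does not require Cdc16. Your claim is only that this partial knockdown permits it, and a furrow with Elav-positive cells behind it shows that directly.

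The transgenes could also have effects of their own. Some eye drivers disturb development, insertions can disrupt genes, and hairpins can silence unintended targets. Driver-only and hairpin-only siblings cover the first two possibilities. A rescue construct might dilute the driver's activity and so weaken silencing, but two different hairpins are unlikely to share an off-target effect, so their agreement together with rescue points to Cdc16.

Finally, knockdown might delay the start, leaving a normally moving furrow further back at any given age. A single time point could not separate that from slow movement. Successive ages can, because a late start shifts position by a constant amount, whereas slower movement makes the gap widen. Stage matching limits confusion from general developmental delay, and coding protects the segmentation from bias. Actin and Elav also give separate indications of how far the front has travelled, so the measurement does not depend on phospho-Mad staying normal.

On those results, you could conclude that this knockdown permits furrow initiation but impairs progression. I would hold that reading with good confidence, since it says no more than the observations and controls establish, and I would proceed with the imaging as planned.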